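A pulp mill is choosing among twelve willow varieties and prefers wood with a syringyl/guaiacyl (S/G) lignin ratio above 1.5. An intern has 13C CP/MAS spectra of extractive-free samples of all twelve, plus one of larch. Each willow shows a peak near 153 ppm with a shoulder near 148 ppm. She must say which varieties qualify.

Most people would first scale the larch to the 148 ppm shoulder, subtract it, and call the remainder S.

**1. How would that affect the mill's choice?**

Suitable varieties could be rejected. The ranking would be roughly right, but the ratios would bunch together at around half their proper size. The likely culprit is a 153 ppm shoulder in softwood, which strips out real S intensity.

**2. What should she do instead?**

She should describe one typical willow spectrum with pseudo-Voigt components at 153 ppm for S and at 148.5 and 146.5 ppm for G, plus overlapping neighbors. After slight refinement, she fixes every position, width and shape, leaving only amplitudes adjustable for the twelve varieties. Using areas, S/G = A(153) / [A(148.5) + A(146.5)].

**3. How far can she trust a borderline value?**

Rerunning everything about seven times, with initial Gaussian fractions spanning 90% to 10%, typically gives a standard deviation of 0.1–0.2. That reflects only fitting sensitivity. The approach may not transfer to every laboratory, so she should check borderline varieties by HSQC, remembering that it too is semi-quantitative.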